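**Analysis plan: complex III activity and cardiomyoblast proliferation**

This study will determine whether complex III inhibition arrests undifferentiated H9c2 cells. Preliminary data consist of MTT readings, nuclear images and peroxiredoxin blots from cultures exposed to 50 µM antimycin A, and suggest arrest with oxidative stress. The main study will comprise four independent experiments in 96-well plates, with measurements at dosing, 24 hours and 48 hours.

**Rationale.** The primary comparison will be across antimycin lots. This reagent is a mixture of fermentation origin, and high-dose arrest can occur with one lot while others largely spare proliferation. Peroxiredoxin hyperoxidation can be similar in both cases. Target saturation and replication from one vial therefore cannot establish the cause.

**Design.** We will document three distinct lots from at least two suppliers, retaining the preliminary material as one of them. Every experiment will include matched vehicle and all lots at 0.1, 1, 10 and 50 µM. Oxygen consumption will be measured after dosing and at both later times. Myxothiazol will serve as an unrelated inhibitor. A pilot will set a seeding density that accommodates uninhibited growth. One serum batch will be used throughout, followed by confirmation in a second.

**Primary outcome.** Nuclear counts will be converted to doublings as log2(final count/initial count). For each lot and dose, we will subtract vehicle doublings from the same experiment and report the mean difference with its confidence interval. Discordant lots will be neither pooled nor excluded.

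**Supporting outcomes.** EdU incorporation will measure DNA synthesis. Annexin V/7-AAD will assess death, since caspase-3 and TUNEL can overlook mild losses. MTT will be descriptive only, because cell enlargement can offset reduced numbers. ATF4, CHOP and HO-1 will be compared on a blot containing all lots. Excess induction will flag a lot for caution, as no validated threshold exists.

**Decision rule.** Arrest will be attributed to complex III only if all lots produce it at respiration-blocking doses, with myxothiazol agreement strengthening the conclusion. Continued division under any lot that blocks respiration for the whole exposure will show that inhibition is insufficient in these conditions.

**Limitations.** Prior evidence is slight. This design will not establish whether impurities, congener ratios or potency explain any disagreement, and conclusions will not be extended to other cardiac cells.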